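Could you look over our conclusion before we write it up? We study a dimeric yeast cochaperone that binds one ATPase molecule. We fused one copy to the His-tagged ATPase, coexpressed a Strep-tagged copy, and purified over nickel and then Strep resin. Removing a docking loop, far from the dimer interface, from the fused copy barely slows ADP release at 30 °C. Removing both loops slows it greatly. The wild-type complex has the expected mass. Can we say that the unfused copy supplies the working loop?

Not yet. That loop's grip on the ATPase may hold the whole assembly together. Without it, the Strep-tagged copy could leave after purification and pair into wild-type dimers, which might stimulate ADP release in trans and hide a serious defect.

Make the reciprocal deletion and prepare all four complexes afresh. Run the Strep fractions on a gel and keep only the early, stoichiometric ones, since doubly tagged homodimers elute late. Gel-filter cold and assay promptly.

The deciding experiment is size exclusion with multiangle light scattering on each construct, at 30 °C in your release buffer. Your wild-type mass cannot vouch for the mutants. Look for free cochaperone dimer and for material near twice the expected mass.

Then measure release and ATP turnover alongside ATPase alone and an unfused wild-type mixture. Be suspicious if your mutant resembles that mixture or the assays disagree.

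Assign the loop only from complexes that stay whole. If yours separates, report its rate as that of a mixture. Rescue would still be an inference, so test its plausibility by titrating wild-type dimer into the double deletion.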